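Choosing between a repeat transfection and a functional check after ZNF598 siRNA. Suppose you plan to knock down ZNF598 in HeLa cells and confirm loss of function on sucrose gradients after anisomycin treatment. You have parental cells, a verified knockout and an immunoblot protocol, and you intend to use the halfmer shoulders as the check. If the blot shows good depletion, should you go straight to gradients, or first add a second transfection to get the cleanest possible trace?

Put the knockout on the same gradients as your knockdown, and compare how much material anisomycin moves from polysomes into 60S and 80S. ZNF598 loss can suppress this shift in human cells while leaving halfmers in place. A second transfection cannot be counted on to remove shoulders that can survive even a knockout.

1. Prepare parental cells with control siRNA, parental cells with ZNF598 siRNA, and knockout cells. Give each a time course of 500 nM anisomycin and an untreated sample.
2. Load lysates on 10–50% sucrose containing 150 mM KCl, 5 mM MgCl₂ and 100 µg/ml cycloheximide. Spin for 3 hours at 36,000 rpm and 4°C in an SW-41Ti rotor.
3. Integrate the polysome, 80S and 60S regions. Record halfmers separately.
4. Calculate Δ, the treated value minus the untreated value, for each signal in each group.
5. Identify the signals that clearly separate control from knockout. Look for a smaller polysome fall and smaller 60S and 80S rises in the knockout, which need not be zero. The 80S response might vary with cell type, so drop it if it fails this check. Before relying on just one signal, compare the controls in triplicate, with and without drug, at a piloted time.
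6. If you need a summary, try averaging 100 × (Δcontrol − ΔsiRNA)/(Δcontrol − Δknockout) across the retained signals. This score has not been validated and may not be linear with activity.
7. Give knockout cells the ZNF598 siRNA too. An effect that disappears there requires ZNF598.

If untreated profiles differ, check elongation with a 2 µM harringtonine time course followed by 7.5 µg/ml puromycin for 15 minutes. If no signal separates the controls, adjust dose and timing or use a poly(A) stalling reporter.

Go straight to gradients, and reserve a second transfection for a knockdown whose shift still resembles the control's.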